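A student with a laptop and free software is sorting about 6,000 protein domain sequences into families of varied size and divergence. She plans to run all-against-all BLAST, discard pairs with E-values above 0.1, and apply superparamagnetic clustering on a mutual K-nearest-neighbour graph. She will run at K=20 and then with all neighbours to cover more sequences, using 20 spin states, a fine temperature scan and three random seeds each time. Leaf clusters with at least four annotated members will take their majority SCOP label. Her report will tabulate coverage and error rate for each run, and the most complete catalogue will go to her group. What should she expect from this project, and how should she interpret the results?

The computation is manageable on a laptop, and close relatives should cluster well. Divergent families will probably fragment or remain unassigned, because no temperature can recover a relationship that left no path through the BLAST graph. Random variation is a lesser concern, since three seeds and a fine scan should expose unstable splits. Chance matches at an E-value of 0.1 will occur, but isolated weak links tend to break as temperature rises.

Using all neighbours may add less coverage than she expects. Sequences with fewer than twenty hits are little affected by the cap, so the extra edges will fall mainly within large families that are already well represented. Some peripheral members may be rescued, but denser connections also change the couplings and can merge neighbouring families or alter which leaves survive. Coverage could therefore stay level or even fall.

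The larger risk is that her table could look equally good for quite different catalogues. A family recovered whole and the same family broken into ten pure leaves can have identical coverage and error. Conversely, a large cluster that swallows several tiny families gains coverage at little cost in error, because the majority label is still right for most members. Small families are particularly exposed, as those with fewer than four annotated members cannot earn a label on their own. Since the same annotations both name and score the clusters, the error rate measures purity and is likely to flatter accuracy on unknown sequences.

There is also the question of whether her two error rates describe the same sequences. They do not, and the second run is not simply the first with additions. Every sequence is reclustered on a different graph, so a rise in errors could come from poor newcomers or from established members that now sit in the wrong leaf. Totals cannot distinguish these explanations, and neither can averages by family. Blaming divergent newcomers could lead her to discard good additions while keeping damaged assignments.

She should run both settings and divide the annotated sequences into those labelled in both runs, those gained and those lost. The change in error count equals the change among shared sequences, plus errors among the gained, minus former errors among the lost. If the shared set deteriorates beyond seed variation, the group should receive the K=20 assignments, extended only with newcomers where that class of additions proves accurate. Reporting the number of leaves per family will expose the fragmentation that purity conceals.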